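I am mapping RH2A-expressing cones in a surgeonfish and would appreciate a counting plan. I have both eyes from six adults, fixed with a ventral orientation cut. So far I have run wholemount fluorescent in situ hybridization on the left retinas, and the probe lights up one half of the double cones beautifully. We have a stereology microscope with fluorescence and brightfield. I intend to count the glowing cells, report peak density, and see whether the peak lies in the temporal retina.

Keep the right eyes out of the hybridization buffer, because they should supply your densities. The procedure appears to remove photoreceptors even when the survivors label beautifully. Your peak could come out too low or in the wrong place, and neither extra sampling nor a shrinkage correction brings cells back.

1. Establish identity in the left retinas. Compare fluorescence with brightfield in intact patches from every region, recording which cones are labelled and how many members of each pair are positive.

2. Mount the unhybridized right retinas photoreceptor side up, keeping track of the ventral cut.

3. Count by morphology with an optical fractionator at about 200 systematic random sites. Record double-cone pairs and single cones separately, aim for a coefficient of error below 0.1, and tighten the grid near peaks.

4. Divide counts by frame area in mm². If virtually every pair has one positive member, RH2A density equals pair density. Counting both members would double your answer.

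5. If expression is partial, you can multiply pair density by the mean number of positive members per intact pair in the matching left-eye region. This is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

6. Apply a Gaussian kernel matched to the grid spacing, and take the peak's value and location from that map.

7. If the mosaic is square, check for roughly two pairs per single cone. Then divide labelled density by morphological density in each region. With expression in every pair, values below one suggest loss or failed labelling, though shrinkage can hide either. The evidence on loss is limited and offers no standard correction, so this check matters. Examine dips in brightfield before interpreting them.

Should RH2A prove confined to a local subset of identical-looking cones, shape cannot identify them. Map the label itself, confirm the pattern across your fish, and present the densities as probable underestimates. If positive cells are very rare, plot their individual positions.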